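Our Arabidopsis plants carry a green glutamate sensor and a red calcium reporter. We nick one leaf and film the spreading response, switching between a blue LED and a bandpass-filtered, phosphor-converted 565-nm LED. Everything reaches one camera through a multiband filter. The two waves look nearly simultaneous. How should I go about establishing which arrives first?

Each frame contains fluorescence from everything its LED excites. Your 565-nm source also emits near 425 nm, which can slip through the bandpass and put glutamate-sensor fluorescence into the calcium frames, making the waves look more synchronous.

Fit a 450-nm longpass after that LED before comparing onsets or unmixing. The leak's size is uncertain, so film a plant carrying only the green sensor under 565-nm illumination, with and without the added filter. Dimming beyond normal transmission loss means violet was getting through, and you should record the waves again.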